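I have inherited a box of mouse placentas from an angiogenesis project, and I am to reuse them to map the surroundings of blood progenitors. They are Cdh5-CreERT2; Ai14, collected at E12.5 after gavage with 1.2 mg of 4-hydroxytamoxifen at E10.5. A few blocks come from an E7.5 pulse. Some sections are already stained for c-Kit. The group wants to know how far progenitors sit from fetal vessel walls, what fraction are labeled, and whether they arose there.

Most people would pick out red, c-Kit-positive cells and measure to the nearest red wall. I could get both ends of that measurement wrong, because this driver also labels trophoblast, probably through its own Cdh5 expression. Sinusoidal giant cells can be red and strongly c-Kit-positive, and red walls can enclose maternal blood.

First, I will sketch the expected layers, starting from maternal blood: labeled giant cells, labeled syncytiotrophoblast I, unlabeled syncytiotrophoblast II, and mostly labeled fetal endothelium.

Second, I will separate the E7.5 blocks. That pulse should mark few labyrinth endothelial cells and only about one progenitor in twenty, but most fetal macrophages, most parietal giant cells, and some junctional zone trophoblast.

Third, I will stain tdTomato with MCT1 for layer I and MCT4 for layer II, adding CD34 on adjacent sections. These thin layers need confocal imaging. MCT4 alone would falsely reassure me, since it marks the spared layer. Red signal on its maternal side should belong to layer I or to giant cells with large nuclei.

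Fourth, and most important for my map, I will identify cells with the red channel hidden. A progenitor must have c-Kit, nuclear RUNX, and a position inside a fetal vessel. I will measure distances only to walls confirmed by CD34. Then I will divide red, marker-positive cells by all marker-positive cells for each type, using length or area for syncytia. I expect roughly 70% for progenitors after the later pulse.

Finally, I cannot claim local origin, because that pulse labels aortic endothelium too. Hoxa13-Cre would be a useful comparison, as it marks allantoic derivatives, including virtually all placental endothelium, but almost no placental progenitors. Any later knockout would need deletion checked directly, including in trophoblast.

The evidence behind my sketch is slim, and the completeness of trophoblast labeling is unknown, so I will check several placentas before mapping the rest.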